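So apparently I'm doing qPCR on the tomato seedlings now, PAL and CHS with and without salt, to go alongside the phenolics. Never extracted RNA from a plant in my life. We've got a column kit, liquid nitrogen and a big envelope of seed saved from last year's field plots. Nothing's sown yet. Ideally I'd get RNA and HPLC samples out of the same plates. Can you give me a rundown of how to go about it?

Check the seed first. If those plots grew an F1 hybrid, the saved seed will segregate and add genetic noise, so buy a true-breeding variety such as Moneymaker. If it's from one inbred line, just test germination, counting daily. If it spreads over a week or so, early and late seedlings may differ in phenolics and salt response even at the same visible stage. Either use one germination window, or plate them separately and include that grouping as a factor in your analysis.

Sterilise in 1 to 2% hypochlorite for 10 to 15 minutes, rinse well and germinate without salt. Move seedlings matched for size and germination day to half-strength MS plates with or without 100 mM NaCl. Use four or five plates per treatment and time point, pooling about ten seedlings per plate as one replicate. Try 24 hours and five days, since transcripts move before phenolics.

Harvest at the same time of day, freeze immediately and grind each pool in liquid nitrogen. Split the powder into prechilled tubes, 50 to 100 mg for RNA and the rest for HPLC, and store at −80. Never let it thaw before lysis buffer goes on, and practise on spare seedlings first.

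Follow the kit with gloves, RNase-free tips and a DNase step. Look for A260/280 near 2.0 and two crisp ribosomal bands, then reverse transcribe 500 ng per sample and dilute tenfold.

Use published tomato primers, checking which PAL and CHS family members they amplify, and confirm 90 to 110% efficiency and single melt peaks. Include no-template and no-RT controls, and normalise to two references, such as CAC and TIP41, after checking they're stable under salt.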